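The mycobacterial deletion test I have been reading about is intended to identify indispensable genes. If mutants appear only when a backup copy is supplied, the gene gets labelled essential. Sometimes, though, the backup can then be removed with little harm. Possibly it only helps mutants to arise or survive selection.

What strikes me is that recovering a mutant asks more than that it be viable, so an empty plate can hide a real positive.

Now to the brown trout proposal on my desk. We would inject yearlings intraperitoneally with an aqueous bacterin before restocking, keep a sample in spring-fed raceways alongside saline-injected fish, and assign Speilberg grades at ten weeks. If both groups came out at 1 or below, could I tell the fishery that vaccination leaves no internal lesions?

This grading also asks for more than the thing I care about, and whatever cannot clear the added hurdle will be recorded as absent. Pigment is my viable mutant, and severe adhesion the selection it must pass, since the scale brings pigment in only at grades 5–6. Rainbow trout given plain bacterin develop it without adhesions. I cannot assume that brown trout do, but I could be certifying spotted fish as unmarked. As planned, I could claim only minimal adhesions at ten weeks.

To settle it, I will add uninjected fish and a three-week sampling, and score pigment and adhesions independently from 0 to 3. If my suspicion is right, vaccinated fish should show extra pigment despite low adhesion scores. Fluid and fibrin would slip past both scores, so I will record distension and free fluid, and have the injection site, anterior kidney, spleen, liver and heart stained with martius scarlet blue in every group.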